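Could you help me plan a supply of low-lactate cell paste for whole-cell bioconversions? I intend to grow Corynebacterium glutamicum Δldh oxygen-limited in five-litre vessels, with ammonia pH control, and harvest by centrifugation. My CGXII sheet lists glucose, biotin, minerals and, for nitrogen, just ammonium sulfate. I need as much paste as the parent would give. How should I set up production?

Before sizing anything, consider that you'd be measuring the cells' capacity in a medium with an ingredient removed. Cells that lack something they need deliver less, and the limit is easily taken for their own. Retinal pigment cells, for example, show no nitric oxide response to red light in fuel-free buffer, but respond when given pyruvate, possibly because it feeds respiration.

You have fuel, but your sheet omits standard CGXII's urea. Expect around half the parent's biomass. You might accept this as the redox price of deleting ldh, and double your runs or change strains needlessly.

With urea, this mutant grows about as well as its parent. The evidence is limited to one background, and the explanation is open, so pilot both strains in duplicate with and without 5 g/L, filter-sterilised, keeping the ammonium sulfate. Hold aeration, agitation and volume constant, and have acid available in case pH rises early. Size production from the supplemented yield, and check succinate and acetate, which can exceed the parent's. If you also compare strains as catalysts, shortlist by product per biomass, and restore a promising slow grower's growth before judging its total output.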